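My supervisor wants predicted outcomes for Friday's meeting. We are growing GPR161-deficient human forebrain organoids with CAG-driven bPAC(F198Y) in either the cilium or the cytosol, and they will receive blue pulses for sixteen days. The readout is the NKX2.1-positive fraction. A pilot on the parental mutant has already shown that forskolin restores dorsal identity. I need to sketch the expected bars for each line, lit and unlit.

The forskolin pilot is my best guide. If raising cAMP everywhere rescues this mutant, a strong cytosolic cyclase driven for sixteen days probably will too. Drawing that bar high because the enzyme is outside the cilium would overestimate its ventral cells.

I will draw both parental bars high, the unlit bPAC bars level with them or slightly lower, and both lit bPAC bars low. Their exact heights get question marks, since the evidence is too sparse to promise equal potency. Each line's dark-minus-light difference will supply the real magnitude.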